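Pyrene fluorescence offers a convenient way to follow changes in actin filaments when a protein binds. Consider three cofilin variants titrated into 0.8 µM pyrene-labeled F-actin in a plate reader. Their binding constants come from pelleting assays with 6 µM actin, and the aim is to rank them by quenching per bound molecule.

Repeat the pelleting for all three variants at 0.8 µM pyrene-actin, under plate conditions and throughout the titration, using 7.5 times the volume. Plot quenching against measured molecules bound per protomer and compare initial slopes.

Constants obtained at 6 µM may not survive dilution, even with depletion correction, and success for one variant does not validate the others. If true occupancy is half that calculated, quenching per molecule is underestimated twofold. How often this happens is poorly established, so compare prediction with measurement for each variant.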